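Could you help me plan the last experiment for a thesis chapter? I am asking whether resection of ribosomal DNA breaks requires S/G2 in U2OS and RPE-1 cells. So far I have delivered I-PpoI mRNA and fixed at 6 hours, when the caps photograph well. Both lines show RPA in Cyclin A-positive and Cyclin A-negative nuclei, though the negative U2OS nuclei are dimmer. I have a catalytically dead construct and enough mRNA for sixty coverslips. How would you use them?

Your images are the product of six hours of nuclease expression, during which repaired sites can be cut again. S/G2 cells load RPA at nucleoli within the first 2 hours, whereas G1 cells generally join them from about hour 4. More coverslips at 6 hours would therefore keep understating the dependence. Spend them on earlier times.

1. **Build a time course.** Fix each line at 0, 1, 2, 4 and 6 hours after adding mRNA, with 1–2 hours as the planned test. If material runs short, protect the 2-hour sample. Most nucleoli already have caps by then.
2. **Verify early cutting.** Compare γH2AX, and ideally nuclease staining, between the Cyclin A groups. An uncut G1 cell will also lack RPA.
3. **Adjust for each line.** If expression is slow, move the test to the first time when both groups are plainly damaged and S/G2 RPA exceeds background.
4. **Score the whole nucleolus.** Include internal and peripheral foci, because RPA can precede caps. A cap by itself is no evidence of resection.
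5. **Calculate the fractions.** Set the threshold with your dead construct. For every group and time, divide RPA-positive damaged cells by total damaged cells, then draw both curves.
6. **Validate the marker.** CtIP depletion or MRE11 inhibition should lower the signal, and RPA2 Ser4/Ser8 phosphorylation should accompany it.

If the curves split early and approach each other later, write that prompt resection depends on cell cycle stage, with G1 resection emerging after prolonged nuclease exposure. Offer break persistence only as a possible cause, since this design cannot separate it from inherently slow resection in G1.

Your dimmer U2OS nuclei fit the tendency for late G1 signal to be clearer in untransformed epithelial cells. The evidence for that, and for the timings, is narrow, so rely on each line's own curves.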